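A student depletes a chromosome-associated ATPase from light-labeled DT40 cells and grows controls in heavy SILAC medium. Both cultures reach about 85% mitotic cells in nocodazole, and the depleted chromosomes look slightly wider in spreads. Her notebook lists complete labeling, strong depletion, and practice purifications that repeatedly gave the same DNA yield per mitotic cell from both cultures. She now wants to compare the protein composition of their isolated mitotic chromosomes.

Question 1. At what stage should she combine the samples?

She should combine the cells before lysis, as is usual in SILAC. That practice misleads when one population's chromosomes survive isolation less well. Condensin loss, for example, appears to make chromosomes fragile and can roughly halve their recovery, which histone normalization alone may not repair. Such a case calls for separate isolations followed by mixing equal DNA masses. Her practice purifications, however, gave the same DNA yield per mitotic cell. The chromosomes are recovered equally well despite their altered shape. Separating the isolations would only add handling differences that a shared tube cancels.

Question 2. How should she carry out the comparison?

She keeps the depletion time and purification conditions used in her practice runs. At harvest, she confirms that both cultures have similar mitotic indices of about 80% or more, since interphase cells contribute contaminating nuclei. She counts the cells, mixes equal numbers, lyses them together and purifies the chromosomes on shared gradients. She then digests the proteins and analyzes them by mass spectrometry. Because the depleted cells are light, each protein's ratio R is light/heavy. After checking that all four core histones are close to one, she reports log2(R_protein/R_H4), which removes the small error left by counting and pipetting. She repeats the experiment with independent cultures, preferably swapping the labels.

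Question 3. How should she read the results?

She can read them as changes in protein abundance per unit of isolated chromatin. A value of zero means no change, minus one means half as much, and plus one means twice as much. The ATPase itself should fall sharply, and proteins that depend on it should fall while most others stay near zero. She should give priority to changes that recur across replicates and confirm the important ones by imaging intact cells, which also shows whether those proteins really reside on chromosomes.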